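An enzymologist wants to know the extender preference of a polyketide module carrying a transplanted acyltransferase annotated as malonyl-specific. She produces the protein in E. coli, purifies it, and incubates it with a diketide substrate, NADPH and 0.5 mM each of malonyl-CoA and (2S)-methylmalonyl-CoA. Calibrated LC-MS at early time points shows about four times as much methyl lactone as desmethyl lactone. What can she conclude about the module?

Both extenders compete for the same enzyme, so each product forms at a rate proportional to its extender's concentration multiplied by the module's efficiency with that extender. Dividing one rate by the other cancels the enzyme concentration. While little substrate has been consumed, this gives:

desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA]

Here S is the whole module's selectivity for malonyl-CoA. It follows that the product ratio equals S whenever the two concentrations are equal.

Inside propionate-fed E. coli, the concentration term is usually unknown and can be far below one. A malonyl-selective module may then make mostly methyl product, which is why such cultures need MatC, MatB and malonate before the domain is assessed.

Her reaction, however, contains purified protein and 0.5 mM of each extender. The cells' metabolite pools play no part, and the concentration term is one. She can read the ratio directly, obtaining S ≈ 1/4.

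She should report a roughly fourfold preference for methylmalonyl-CoA under these conditions, with the uncertainty from replicates. The value belongs to the hybrid module and need not describe the donor domain in its native synthase.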